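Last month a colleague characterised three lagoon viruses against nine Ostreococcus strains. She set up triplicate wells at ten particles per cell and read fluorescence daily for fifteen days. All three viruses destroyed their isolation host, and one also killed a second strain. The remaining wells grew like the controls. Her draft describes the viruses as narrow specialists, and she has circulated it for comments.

The work is careful, but "narrow specialists" goes beyond what wells alone can show. On less susceptible Ostreococcus strains, liquid culture may miss something like half of the pairings that clear in soft agarose. That rough figure rests on little evidence and cannot be used to correct her table. Her triplicates all share one format, and the isolation host would probably lyse in either, so neither check would expose the gap.

She should test all nine strains in parallel wells and plates, sharing starters, lysates, lighting and temperature. For the plates, she should set exponentially growing cells in medium containing 0.15% agarose, add two 3 µl spots per virus, and grade clearing on day seven. The wells remain necessary because lysis sometimes appears only in liquid.

Any conflict calls for a dilution series, where separate plaques at high dilution would show that the virus propagates. The revised draft should give each format its own column, label repeatable conflicts assay-dependent, and say "no detected lysis" where both are negative.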